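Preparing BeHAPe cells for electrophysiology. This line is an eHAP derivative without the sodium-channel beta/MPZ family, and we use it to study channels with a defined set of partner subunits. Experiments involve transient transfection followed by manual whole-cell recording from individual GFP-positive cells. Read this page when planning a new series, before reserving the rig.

1. Begin over a week early. Keep a confluent culture in IMDM with 10% serum for one more week, then save its medium, 0.22 µm filtered, at 4°C. Ordinary fresh medium encourages membrane blebbing, which can make seals impossible.
2. Release cells with Versene 24 hours after transfection. Rinse and suspend them in the saved medium to avoid that trigger.
3. Run them through 10 µm nylon mesh at once, keeping pipetting light. Routine trituration also raises blebs, and coarser strainers leave clusters.
4. Distribute them thinly among several 35 mm plastic dishes, still in saved medium, so they remain isolated during 12–16 hours of recovery.
5. Change a dish to bath solution only when you are ready. Its cells stay in good shape for roughly 30 minutes.
6. Inspect before patching and choose smooth cells. Widespread blebs call for a review of medium, shear and bath time.

These steps reflect one laboratory's experience and only reduce blebbing. Whether Versene and overnight rest outperform trypsin and same-day plating is unknown.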